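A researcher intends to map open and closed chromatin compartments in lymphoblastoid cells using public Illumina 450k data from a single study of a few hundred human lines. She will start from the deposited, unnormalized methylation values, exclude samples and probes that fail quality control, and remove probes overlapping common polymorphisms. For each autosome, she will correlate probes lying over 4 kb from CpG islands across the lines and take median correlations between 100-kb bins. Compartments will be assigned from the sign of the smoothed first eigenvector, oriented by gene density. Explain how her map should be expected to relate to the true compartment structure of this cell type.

The method depends on closed, late-replicating domains varying together in methylation. Lymphoblastoid lines suit it well, because transformation and culture produce broad methylation loss in those domains, to different degrees in different lines. Probes far from islands report this variation, and their often intermediate values leave room to move without saturating at zero or one.

The main question is whether unnormalized data let technical variation displace that pattern. As rough estimates, background, dye and chip effects shift methylation values by 1 to 3 percentage points, whereas partially methylated domains differ between lines by 5 to 15. Taking middle values of 2 and 10 gives a biological variance about 25 times larger. Technical shifts can still raise correlations generally, but they mostly follow probe chemistry and intensity, and probe types are intermixed along chromosomes. To redraw the map, they would need to rival the biological signal and form a different regional pattern that survives bin medians. That is unlikely within one quality-controlled study. Omitting normalization also leaves the useful global differences intact.

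Sampling is the other limit. With 300 lines, the standard error of a weak correlation is about 0.06, against plausible closed-domain correlations of several tenths. Probe coverage runs out sooner: roughly 170,000 eligible probes over 29,000 bins gives about six per bin, unevenly distributed. Smoothing over a few bins steadies megabase-scale compartments while blurring small ones and their boundaries.

Her map should therefore reproduce the broad open and closed compartments of lymphoblastoid cells, with agreement to Hi-C of very roughly 80% of covered bins, and normalization would probably change few calls. With the eigenvector centred in the usual way before its sign is taken, the strongly co-varying, gene-poor side represents closed chromatin. Disagreements should cluster at boundaries, sparse bins and values near zero, which are best marked as uncertain.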